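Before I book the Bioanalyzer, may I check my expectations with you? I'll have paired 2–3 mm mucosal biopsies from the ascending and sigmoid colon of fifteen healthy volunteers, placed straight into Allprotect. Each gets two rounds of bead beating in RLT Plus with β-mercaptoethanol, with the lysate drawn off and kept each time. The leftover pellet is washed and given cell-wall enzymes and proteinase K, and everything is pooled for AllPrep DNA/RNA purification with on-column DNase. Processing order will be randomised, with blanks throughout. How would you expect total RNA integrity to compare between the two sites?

I'd expect much the same integrity at both sites, with clear 18S and 28S peaks and, as a rough guess, RINs around 7 to 8. Variation between individual biopsies will probably exceed any consistent difference between ascending and sigmoid colon.

Most of what the Bioanalyzer sees will be human ribosomal RNA, and these are similar pieces of healthy mucosa, small enough for Allprotect to penetrate quickly. Bacteria contribute too little RNA for regional differences in the microbiota to alter the traces much.

The step I pause over is the enzyme treatment, because washing away the guanidinium could let surviving RNases work again. For that to spoil the result, though, much of the RNA would still have to be in the pellet. After two rounds of bead beating, nearly all the host RNA has already been drawn off and is sitting protected in RLT Plus with β-mercaptoethanol. Most of the tissue RNases have left with it, and pooling puts the digest back into denaturant. So only a small fraction of the RNA is exposed, to little remaining RNase, and equally for both sites. I can't see that creating a difference or hiding one.

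Bead beating may shear the 28S a little, but again both sites share that, and randomising takes care of processing order. Go ahead and book it, compare RINs within each volunteer, and expect the paired differences to centre near zero.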